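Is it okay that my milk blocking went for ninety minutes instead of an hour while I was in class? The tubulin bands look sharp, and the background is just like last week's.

Yes, that's fine. An hour is a convenient convention, and anything from about 30 minutes to two hours at room temperature is routine. Sharp tubulin bands and your usual background mean the blot worked, so use it as normal and just note the time in your notebook.

If class might keep you away for several hours, leave the membrane well covered with milk in a closed box at 4 °C, where it can stay overnight without drying out or the milk spoiling.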